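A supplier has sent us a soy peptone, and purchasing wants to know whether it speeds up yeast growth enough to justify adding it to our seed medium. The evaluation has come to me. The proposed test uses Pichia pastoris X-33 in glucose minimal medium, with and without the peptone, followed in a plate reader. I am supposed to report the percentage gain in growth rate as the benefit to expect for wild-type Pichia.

Peptone supplies histidine, and the proposed control has none. That matters because X-33, although sold as wild type, makes histidine poorly owing to a C557G substitution in His4. I could end up crediting the peptone for a gain that one amino acid would deliver. The control has to reach its own maximum first.

1. I will base the wild-type claim on Y-11430 (CBS7435). X-33 came from GS115 with more than 70 other mutations and has an abnormal cell wall, so it can only speak for itself.

2. My control medium will contain, per liter, 5 g glucose, 13.4 g yeast nitrogen base with ammonium sulfate but no amino acids, 0.4 mg biotin and 40 mg filter-sterilized L-histidine, buffered to pH 6.0 with 100 mM potassium phosphate. The inoculum gets histidine too, and the peptone goes on top of this same recipe.

3. That glucose should make about 2.5 g of dry cells. At 10–15 mg per gram, they need about 25–38 mg of histidine, so any extra sugar calls for a larger dose.

4. Both strains will go into replicate, well-aerated wells at 0, 40 and 80 mg/L histidine. With readings at least hourly, I can get µ by regressing the natural log of blank-corrected OD on time during exponential growth.

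5. If 80 outpaces 40, I will go higher until the rate levels off. I expect little response from Y-11430, and a persistent difference between the strains would implicate the other mutations.

6. I cannot predict the histidine effect in microplates, so I will work it out as 1 − µ(without)/µ(with). Purchasing will get the peptone's benefit separately, as µ(peptone plus histidine)/µ(histidine) − 1, with strains and doses stated.

This defect is established only for the X-33 lineage. Before extending the test to another yeast with a restored marker, I would sequence that marker and compare growth with and without its nutrient.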